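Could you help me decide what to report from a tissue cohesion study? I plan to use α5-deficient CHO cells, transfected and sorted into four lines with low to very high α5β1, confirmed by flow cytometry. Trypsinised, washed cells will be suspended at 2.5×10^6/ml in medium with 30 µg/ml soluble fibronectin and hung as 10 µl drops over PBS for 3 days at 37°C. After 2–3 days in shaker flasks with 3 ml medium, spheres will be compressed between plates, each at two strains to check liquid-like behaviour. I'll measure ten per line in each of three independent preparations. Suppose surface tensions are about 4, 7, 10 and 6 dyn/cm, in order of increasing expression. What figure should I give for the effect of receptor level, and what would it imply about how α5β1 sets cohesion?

Compression measures the cohesion of the whole aggregate, which here depends on both α5β1 and the fibronectin matrix linking the cells. Agreement at two strains would argue against elastic stress inflating the values, but would not tell you whether receptor or ligand was limiting.

That matters because each drop holds only 0.3 µg of fibronectin for 25,000 cells, or roughly 16 million dimers per cell. If your highest line carries roughly a million receptors per cell, binding alone would remove little. However, cells keep assembling, internalising and degrading fibronectin, and one dimer per receptor every four to five hours would exhaust the drop in three days. A line with a tenth as many receptors would retain most of its supply at that rate. Unequal depletion is therefore plausible on the scale needed. Fibronectin retained as fibrils can still contribute, but material degraded or spread thinly over many receptors makes few bridges. The flasks would relieve a shortage only if their medium supplies fibronectin, and then mainly at the surface of already compact spheres.

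If excess receptor had no weakening effect of its own, you could thus still see 4, 7, 10 and 6 because the highest line ran short of ligand. A peculiarity of that sorted line could also produce the fall, and repeat preparations of the same line would reproduce either effect.

I would report all four values against measured expression, describing a 2.5-fold rise followed by a 40% fall at a starting concentration of 30 µg/ml in unreplenished drops. Don't give a single slope or claim an intrinsic receptor optimum. The likeliest reading is that cohesion depends on receptor level and fibronectin supply together. Measure fibronectin in spent drops, stain the matrix, and repeat with replenishment or 100–300 µg/ml, rechecking liquid behaviour. Recovery of the highest line would show that supply caused the downturn.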